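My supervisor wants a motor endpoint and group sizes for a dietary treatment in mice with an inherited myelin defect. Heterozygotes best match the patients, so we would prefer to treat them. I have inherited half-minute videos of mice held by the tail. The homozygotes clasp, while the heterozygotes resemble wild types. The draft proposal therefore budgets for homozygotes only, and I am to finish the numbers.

Ordinarily I would pick the genotype and endpoint from these clasping scores, but half a minute mainly reveals severe disease. Mildly affected animals may look fine for two minutes and then gradually draw their legs in, while most wild types hold out for six. We could be discarding our most relevant mice because we stopped watching.

Before budgeting, I will seek approval for a pilot in heterozygotes and wild-type littermates, filming one uninterrupted six-minute suspension each and stopping for distress. A blinded colleague will measure the angle between the hindlimbs at 1–2 and 4–5 minutes using agreed landmarks. That timing is borrowed from one model, so I will check the whole time course.

If heterozygotes narrow late, and rotarod and conduction tests support impairment, the late angle becomes our endpoint. For 80% power at a two-sided 5% level, I need roughly 16 × (SD/difference)² mice per arm. I will take the SD from our wild types, raising it if heterozygotes vary more, and use the smallest worthwhile improvement as the difference.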